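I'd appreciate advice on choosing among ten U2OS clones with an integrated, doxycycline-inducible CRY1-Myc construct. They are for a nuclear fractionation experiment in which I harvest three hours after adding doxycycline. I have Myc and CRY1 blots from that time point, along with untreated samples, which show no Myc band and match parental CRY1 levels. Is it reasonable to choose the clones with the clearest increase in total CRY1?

That is a reasonable criterion for your experiment. I would advise against it for lines that express CRY1 continuously. Over prolonged expression, CRY1 can suppress its own gene and deplete its protective PER partners, leaving total protein below the starting level even though the transgene works. You harvest after only three hours, with no detectable expression beforehand, so your cells have not settled into that state.

Go ahead with the ordinary induction screen. Verify that the Myc band has the expected size. Then quantify total CRY1 within the linear range of detection, correct for loading, and divide each induced value by the untreated value from the same clone. Plate and harvest each pair together so that differences in density or clock phase do not distort the ratio.

Retest the best candidates on another day and retain two or three with a strong, repeatable increase. Use the same doxycycline dose and three-hour exposure for fractionation, since those are the conditions you will have validated.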